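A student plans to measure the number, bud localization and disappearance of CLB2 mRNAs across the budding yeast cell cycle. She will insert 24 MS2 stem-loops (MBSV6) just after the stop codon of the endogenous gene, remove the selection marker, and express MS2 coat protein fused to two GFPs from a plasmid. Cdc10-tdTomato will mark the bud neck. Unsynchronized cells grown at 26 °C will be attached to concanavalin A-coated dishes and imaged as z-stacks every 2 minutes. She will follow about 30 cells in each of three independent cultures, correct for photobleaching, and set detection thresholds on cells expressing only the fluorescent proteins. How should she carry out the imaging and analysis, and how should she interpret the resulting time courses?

Let's first ask whether a green spot is an intact mRNA. Older MS2 arrays bound coat protein so tightly that they resisted decay in yeast, leaving fragments that looked like surviving transcripts. To mislead us, those fragments would have to persist for a good part of mitosis. MBSV6 has weaker binding and wider loop spacing to allow prompt degradation, so any lag should be small. Removing the marker also restores the native downstream UTR, and the coding sequence is untouched. We can confirm normal counts by single-molecule FISH against an untagged strain.

Next, could bleaching mimic disappearance? Intensity correction cannot recover spots that have fallen below detection, so we use low power and short exposures. But our cells are unsynchronized, so bleaching follows time under the microscope, while real decay follows each cell's stage. Similar peaks in cells dividing early and late in the movie would show that the loss is minor.

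We then image at 26 °C in low-fluorescence medium, covering the whole cell in roughly 0.5 µm steps for at least one cycle, roughly two hours. We detect spots in three dimensions with the control-derived threshold, split mother from bud at the Cdc10 collar, and score bright nuclear transcription sites separately. We align traces to bud emergence and septin ring splitting, then plot total counts and the bud fraction against the bud's share of cell volume, summarizing by culture.

We should expect few transcripts in G1, a rise through late S and G2 with enrichment in the bud, and a sharp fall late in mitosis. We can read these curves as mRNA abundance and localization across the cycle. Frames two minutes apart cannot follow individual molecules, so the fall represents net clearance, combining transcriptional shutoff and decay, and gives a half-life only once synthesis has stopped.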